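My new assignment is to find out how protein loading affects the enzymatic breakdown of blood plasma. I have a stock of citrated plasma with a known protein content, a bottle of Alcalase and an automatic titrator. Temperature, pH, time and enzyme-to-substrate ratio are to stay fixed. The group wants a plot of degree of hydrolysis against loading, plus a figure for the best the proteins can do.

Most people would dilute with water and treat the thinnest run as uninhibited. I would risk being about a third low that way, even at 5 g/L, because plasma's small solutes depress hydrolysis and their amount per unit of enzyme never changes.

So I will start with cold dialysis at a 14 kDa cutoff, replacing the distilled water until its conductivity stays close to fresh. A new protein measurement will then set my loadings and doses. Since the evidence is narrow, I will run untreated plasma at both extremes to see my own gap.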